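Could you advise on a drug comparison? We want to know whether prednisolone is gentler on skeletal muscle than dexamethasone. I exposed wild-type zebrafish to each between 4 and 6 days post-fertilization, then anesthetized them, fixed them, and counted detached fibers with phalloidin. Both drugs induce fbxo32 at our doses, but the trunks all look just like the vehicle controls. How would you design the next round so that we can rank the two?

Most people would raise the doses first. That risks general toxicity and may still leave nothing to count. Your drugs already trigger the atrophy program, but resting larvae probably put too little force on their fibers to detach them.

Keep your doses and add exertion at the end. Transfer the larvae to medium measured at 39 °C and let them swim for an hour. Withhold tricaine until the hour is over, note any deaths, and fix right away. Include heated vehicle controls and a duplicate of every group at 28.5 °C, using at least 20 larvae each over three runs.

Support for these settings is thin and concerns dexamethasone, so use that arm to calibrate. Aim for a few detached fibers there and almost none with vehicle, shortening the exposure if larvae die. Then score blind and compare severity classes between drugs.

Check that both drug groups swim equally hard, because a compound that makes fish lethargic could seem gentler. Heat has its own effects on proteins, so state that your ranking applies under heat challenge.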